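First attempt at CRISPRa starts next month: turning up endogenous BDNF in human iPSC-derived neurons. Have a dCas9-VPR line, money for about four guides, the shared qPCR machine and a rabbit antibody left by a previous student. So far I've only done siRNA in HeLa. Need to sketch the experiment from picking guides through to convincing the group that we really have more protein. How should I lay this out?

I'd screen four guides by qPCR, then confirm the best two with an ELISA and a blot. Protein will be the hard part, because BDNF is scarce and secreted.

- Check the line now. dCas9-VPR can silence during differentiation, so confirm expression in neurons, with induction if required. Borrow a non-targeting guide and a proven positive control guide.
- Choose promoters before guides. BDNF has several, so check RNA-seq from similar neurons. My default would be two guides each for promoters I and IV, roughly 50 to 300 bases upstream of their start sites, chosen with CRISPick.
- Deliver by lentivirus, since neurons transfect poorly. Use a fluorescent marker, aim for at least 70% transduction and harvest 7 to 10 days later. Test guides singly and in same-promoter pairs, which can work better.
- Measure the shared coding exon and the targeted transcripts against two stable reference genes. Include DNase treatment and no-RT controls, because coding exon primers also amplify genomic DNA. Treating spare wells with 25 to 50 mM KCl for three to six hours gives a useful induction control.
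- Budget for a sensitive mature BDNF ELISA. Assay lysate and medium conditioned for 48 to 72 hours, normalized to cell protein. Crucially, leave recombinant BDNF out of the medium from several changes before collection, in every group, and run a cell-free medium blank.
- Validate the inherited antibody on recombinant BDNF and, ideally, HEK293 cells with and without BDNF overexpression. Use a 15% gel and 0.2 µm membrane, expecting mature BDNF near 14 kDa and proBDNF near 32 kDa. Quantify both, since extra protein may accumulate as precursor.

To convince the group, show two independent guides raising RNA and protein over the non-targeting control across three differentiations. Expect a smaller rise in protein than RNA. If only RNA rises, check proBDNF and concentrate the medium before replacing guides. If the antibody fails validation, rely on the ELISA.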